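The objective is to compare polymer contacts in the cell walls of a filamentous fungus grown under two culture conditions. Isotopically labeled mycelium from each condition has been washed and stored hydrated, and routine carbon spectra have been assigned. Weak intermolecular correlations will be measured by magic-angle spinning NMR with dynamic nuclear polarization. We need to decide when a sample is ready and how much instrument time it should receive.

Every sample must first be ground in the polarizing solution for 10–15 minutes. Stirring or soaking is unacceptable at any duration, because it can leave the wall unenhanced, most likely through poor radical penetration. Each preparation will combine about 5 mg of mycelium with 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume).

Readiness will be assessed on about 3 mg in a 3.2 mm sapphire rotor at approximately 100 K. We will calculate ε = I(on)/I(off) from otherwise identical cross-polarization spectra, using the wall carbons at 99–105 ppm, and fit their polarization buildup. Working benchmarks at 600 MHz are ε near 30 and 3–5 seconds. Neither these nor the grinding time is well established across fungi, so each condition will be checked separately.

Samples with weak wall enhancement will be reground, particularly when buildup is slow. Absent solvent enhancement will instead trigger radical and microwave checks. Conventional spectra taken before and after grinding will screen for structural change.

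Time will then be allocated using the measured enhancement, with required averaging proportional to 1/ε².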